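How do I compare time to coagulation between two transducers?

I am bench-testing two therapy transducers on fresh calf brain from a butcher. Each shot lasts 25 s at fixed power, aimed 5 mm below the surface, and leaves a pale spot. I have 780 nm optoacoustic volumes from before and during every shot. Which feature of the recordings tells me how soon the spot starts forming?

Use the moment when the focal signal stops climbing and heads downward while the transducer is still running. You might expect coagulation to accelerate the rise, with a peak at shutoff. However, that pale tissue scatters strongly, which probably deprives its interior of light. It can lose signal even as it gets hotter, and the warm margin can overtake it, so do not track the brightest voxel.

Divide each voxel's change by its median over about 10 s of baseline. Drop any that decrease right away, as they are likely artifacts. Average the rest in concentric ellipsoidal layers, roughly 0.25–0.5 mm thick, matched to each transducer's focal shape. Read the turning time from the innermost layer. To support the call, fit A(1 − exp(−t/τ)) to those 25 s only. You want a real rise, an interruption and a poor fit, initially R² < 0.95.

Treat the time as probable, since it lacks independent validation and labs disagree about the effect. Check by stopping shots at fresh sites just before and after the turn, then sectioning them.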